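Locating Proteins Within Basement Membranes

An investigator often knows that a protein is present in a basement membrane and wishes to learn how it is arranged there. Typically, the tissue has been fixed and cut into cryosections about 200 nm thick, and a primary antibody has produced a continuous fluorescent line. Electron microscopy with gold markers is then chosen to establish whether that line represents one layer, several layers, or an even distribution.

A gold particle marks only a site that the conjugate could reach. Cross-linked matrix appears to admit fluorescent antibodies much more readily than bulky gold, so a conventional gold secondary may leave a protein-rich membrane almost bare. Neither thin sections nor a successful cell-surface control excludes this outcome.

The experiment should therefore be designed with three layers. After blocking in 2% IgG-free BSA, incubate with the primary overnight at 4°C. For a rabbit primary, follow with unconjugated goat anti-rabbit IgG, initially for two to three hours at the concentration used for the fluorescent secondary. Finish with 12 nm gold anti-goat IgG at about 1:15 for two hours. Wash after each layer and avoid goat serum. The intervening antibody, called a bridge, is thought to provide more numerous and more accessible binding sites.

Because its benefit is not established for every target, compare particle counts with two-layer, no-primary, and no-bridge sections. The added reach of up to roughly 10–15 nm is acceptable for widely separated layers, but features 10–20 nm apart cannot be reliably distinguished.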